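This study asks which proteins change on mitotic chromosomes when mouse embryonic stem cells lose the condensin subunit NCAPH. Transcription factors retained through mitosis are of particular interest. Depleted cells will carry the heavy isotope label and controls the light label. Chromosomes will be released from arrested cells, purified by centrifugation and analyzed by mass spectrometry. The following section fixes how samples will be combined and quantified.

The customary design would mix equal cell counts before lysis and correct any imbalance with a histone. We will not use it, because chromosomes short of condensin may break and be lost selectively, even alongside controls in one tube. A shortfall of around half would resemble widespread release of transcription factors. Histone scaling may then mislead further by raising contaminants whose recovery never fell.

Each condition will instead be purified on its own, from cultures that are about 80% mitotic, and about three preparations will be pooled. DNA concentration c will be read by PicoGreen before SDS is added. Each pool will contribute volume m/c, where m is a DNA mass both can supply.

Provided that all core histone ratios lie near one, the reported quantity will be log2(R_protein/R_H4), with R defined as heavy/light. Otherwise, we will repeat the DNA assay and consider true histone changes.

Support for this design is limited to one chicken line, so we will record DNA yield per mitotic cell. Small effects must repeat in independent pools, and principal findings will be checked by imaging intact cells.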